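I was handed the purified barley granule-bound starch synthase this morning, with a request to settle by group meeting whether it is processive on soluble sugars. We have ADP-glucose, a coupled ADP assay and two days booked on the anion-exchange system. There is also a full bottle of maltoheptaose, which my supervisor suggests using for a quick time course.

That bottle won't be enough. This enzyme looks distributive on short chains, piles up seven-unit chains, and seems processive from eight, where it works about three times faster. Maltoheptaose's products would outrun it and could mimic processivity. I'll run maltononaose and maltotriose side by side. Since the boundary is only inferred, I'll also measure the rate k at each length n, using equal, subsaturating concentrations. Then I'll simulate distributive concentrations with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), match each sample by glucose added, and look for early tails that the simulation cannot explain.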